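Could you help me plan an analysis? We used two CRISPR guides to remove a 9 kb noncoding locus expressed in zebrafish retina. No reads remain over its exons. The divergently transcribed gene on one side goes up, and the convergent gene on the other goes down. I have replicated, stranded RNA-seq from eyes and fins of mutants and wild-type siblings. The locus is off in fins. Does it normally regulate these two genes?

Start by plotting each strand's coverage across the entire three-gene region in mutant and sibling eyes. Use unique alignments, and lower the axis limit until weak signal between genes is visible. This matters most because your cuts may have removed termination signals while leaving promoters working. Empty exons cannot exclude that, and a count table will not show it.

From the sibling tracks, work out where transcription really begins and ends. Look upstream of the annotated start and for short antisense RNAs, taking CpG islands as clues. Flag everything that starts in retained DNA and ends between your cuts.

Trace those transcripts in mutants, and see whether they drop to background before reaching a gene. An extended antisense RNA could enter your divergent gene on its own strand and inflate its counts. An extended sense RNA would enter the convergent gene on the opposite strand and might lower its expression.

For each candidate, count reads on its strand from the promoter to the first cut, and from the second cut to the neighbor. Both alleles contain these windows, so you can test the counts between genotypes. Then calculate reads ÷ window kilobases ÷ millions of mapped reads, and compare the extension with the divergent gene's gain in the same units.

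Assemble the mutant reads de novo, seek transcripts that cross the junction into a neighbor, and verify them by strand-specific RT-PCR. Such RNA may make no protein.

Use the fins as a control. If the surviving promoters are off there, extensions should vanish too. Remaining differences could come from DNA effects, dissection, staging or linked variants.

If extensions appear, attribute the changes to this allele and leave normal function undecided. Their causal role is poorly established, and reinserting a terminator would test it. If deep coverage shows none, move on to separating the roles of the RNA, its transcription and the DNA.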